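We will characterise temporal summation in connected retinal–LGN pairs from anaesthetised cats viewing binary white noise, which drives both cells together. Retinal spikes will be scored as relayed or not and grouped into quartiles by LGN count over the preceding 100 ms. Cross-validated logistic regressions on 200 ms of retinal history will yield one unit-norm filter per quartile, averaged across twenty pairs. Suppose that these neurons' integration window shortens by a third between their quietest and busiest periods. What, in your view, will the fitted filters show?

I start with a retinal spike, which adds to whatever depolarisation earlier spikes have left and is either relayed or lost. A shorter integration window means older spikes contribute less, and 200 ms of history should comfortably contain that change.

Next the spike enters a quartile. I wonder whether sorting on LGN count manufactures a difference, because the shared stimulus makes busy periods rich in short retinal intervals. That would distort a simple spike-triggered average, but the regression conditions on retinal history, and the sorting uses earlier output instead of the outcome being predicted. A fixed summation rule should therefore give much the same filter in each quartile. Unmodelled inhibition or after-spike effects could bend the filters somewhat, but would need to closely offset the shortening to hide it.

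Then normalisation discards overall gain while preserving the decay time. Averaging blurs differences between pairs but keeps a shared direction of change. The noisy 100 ms count also mixes states, so the outer quartiles will not capture the true extremes.

I expect the filters to narrow progressively from the quietest to the busiest quartile, with weight concentrated at short lags and a faster-decaying tail. The shortening should be visible, probably at somewhat less than the full third.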